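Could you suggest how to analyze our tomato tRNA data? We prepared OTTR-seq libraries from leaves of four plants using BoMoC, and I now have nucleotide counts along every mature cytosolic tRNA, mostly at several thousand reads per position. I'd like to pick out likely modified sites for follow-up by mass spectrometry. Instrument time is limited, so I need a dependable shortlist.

Build the shortlist with two mismatch thresholds: over 10% for reference G/C and over 5% for A/U. Also require adjusted p < 0.05 against the corresponding base's 75th-percentile rate. Hold other significant sites in reserve as moderate-confidence.

With this protocol, apparently unmodified G and C in archaea often pass both 5% and the significance test, so a single threshold could waste your instrument time. Tomato may need different values. Before booking, plot rates by base on a log axis, set known modifications aside, and lift any threshold that sits within the background.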